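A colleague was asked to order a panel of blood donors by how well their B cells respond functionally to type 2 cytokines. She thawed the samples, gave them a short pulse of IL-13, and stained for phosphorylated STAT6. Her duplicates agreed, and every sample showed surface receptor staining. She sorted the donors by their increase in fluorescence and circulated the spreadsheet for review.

Base the order on next-day CD23 induction, and move pSTAT6 to a secondary column. For each donor, score the percentage of live B cells expressing CD23 after a day with cytokine, minus the percentage after that same day in medium alone. Her duplicates establish precision, but some donors make plenty of a short-tailed IL-13Rα1 isoform, which triggers phosphorylation while opposing downstream responses. Those donors may sit too high, and surface staining detects both receptor forms. This rests on few donors, so she should compare the two orders in her own panel.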